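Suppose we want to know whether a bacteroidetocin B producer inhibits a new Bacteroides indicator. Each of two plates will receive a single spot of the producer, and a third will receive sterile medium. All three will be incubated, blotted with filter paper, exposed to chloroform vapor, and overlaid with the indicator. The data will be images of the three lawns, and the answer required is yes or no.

Begin with how a gap in a lawn arises. Either something left by a spotted strain stops the indicator, or the handling prevents even growth. A scoring rule must separate these causes and, where necessary, distinguish among strains.

Distinguishing among strains usually relies on position. That fails when bacteroidetocin A or B producers share a blotted plate with other candidates, because their inhibition often forms streaks and patches, sometimes at a distance. Each possible source must then be retested alone.

Here, each test plate holds just one strain. However the activity travels, it can have come from no other producer, so position and shape drop out of the question. Handling is covered by the medium-only plate, which goes through every step. Nor do we need a zone size, since we are not estimating potency.

The rule therefore reduces to the usual comparison of test and control, with no extra round. Run the three plates as planned. Against an even control lawn, score yes if the producer plates show clearing of any shape, and no if their lawns are unbroken.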